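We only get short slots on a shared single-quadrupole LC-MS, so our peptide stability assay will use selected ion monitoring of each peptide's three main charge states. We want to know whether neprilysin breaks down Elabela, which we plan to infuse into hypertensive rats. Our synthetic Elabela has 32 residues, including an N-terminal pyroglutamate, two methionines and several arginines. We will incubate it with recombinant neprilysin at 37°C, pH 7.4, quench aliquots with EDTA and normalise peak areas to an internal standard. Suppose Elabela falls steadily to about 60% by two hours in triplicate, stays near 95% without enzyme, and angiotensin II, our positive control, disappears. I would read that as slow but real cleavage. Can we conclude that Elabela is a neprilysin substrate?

I need three things to hold: the loss must depend on the enzyme preparation, the missing peptide must have been cut, and neprilysin must have done the cutting.

The first looks established. A steady fall to 60% in triplicate, against 95% without enzyme, is too large to blame on spontaneous decay or ordinary sticking to tubes. The internal standard covers injection variation, and constant ion suppression from the enzyme buffer would not produce a progressive decline.

The second is inferred, since selected ion monitoring sees only the parent. Following three charge states limits the effect of a shifting charge envelope, but oxidising either methionine adds 16 Da and removes the peptide from those channels just as cleavage would. The blank excludes substantial oxidation by the buffer alone, though not oxidation promoted by something in the enzyme stock. I think cleavage is likelier, but no product has been seen.

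The third rests on the label "recombinant neprilysin", and that is where I have least support. Purified preparations can carry traces of host proteases, and a 32-residue peptide with several arginines is an easy target for trypsin-like or furin-like activity. Losing 40% over two hours could take very little contaminant. Neprilysin generally favours shorter peptides, so slow genuine cleavage is also plausible, and the rate cannot tell me which is happening.

Do the controls separate these? Angiotensin II disappearing supports the presence of active neprilysin, but says nothing about what else is there. Omitting the enzyme omits any contaminant too. Even showing that EDTA stops the loss would only implicate something metal-dependent. A selective inhibitor would discriminate, because it should protect Elabela if neprilysin is responsible and leave those other routes running.

So I would not yet call Elabela a neprilysin substrate. I would repeat the incubation with and without about 1 µM thiorphan, using only zero and two-hour samples to fit the short slots. I would also run the uninhibited pair in full scan to look for fragments rather than +16 or +32 Da species. If thiorphan prevents the loss and Elabela fragments appear, I would conclude that neprilysin cleaves it in vitro.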